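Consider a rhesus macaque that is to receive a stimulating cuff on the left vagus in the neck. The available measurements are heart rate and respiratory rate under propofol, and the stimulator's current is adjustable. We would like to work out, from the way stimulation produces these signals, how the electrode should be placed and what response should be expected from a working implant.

Begin with the electrode, which can stimulate any nerve inside it. In the left neck of rhesus macaques, the sympathetic trunk usually lies alongside the vagus, and in a minority the two merge. Cuffing what looks like one nerve can therefore stimulate two.

Next consider the signals. Vagal output slows the heart and sympathetic activity speeds it, so each can mask the other. Breathing can slow whenever the vagus is engaged, whatever else is enclosed. It follows that neither a steady heart rate nor slowed breathing proves the trunk is excluded. Exclusion has to come from dissection, which gives the first three steps.

1. Free about 3 cm of vagus and follow the trunk along the entire exposure. Suspect merging wherever you lose it.
2. Separate the trunk. A distinct trunk needs only standard microsurgery, with the epineurium left intact. Merged nerves cannot be parted without opening their shared sheath, which risks injuring fiber bundles, so open it delicately and only in that case.
3. Seat the cuff with the trunk outside every coil. A bipolar helical cuff of 2 mm inner diameter suits animals of 8–12.5 kg.

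Now choose the readout. With the trunk excluded under propofol, stimulation above about 1 mA roughly halves respiratory rate while barely changing heart rate. Breathing is thus the better indicator, and because slowing starts after about 15 seconds, the train must outlast that delay.

4. With the animal breathing spontaneously, give 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds between them. Step up within 0.2–2 mA until breathing slows.

Finally, consider a faster heartbeat. Thin evidence suggests that enclosing sympathetic tissue can produce one, though a reflex from vagal sensory fibers could also explain it. Looking at the cuff is the practical response.

5. If heart rate rises, search for enclosed sympathetic tissue, reseat the cuff and retest before closing.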